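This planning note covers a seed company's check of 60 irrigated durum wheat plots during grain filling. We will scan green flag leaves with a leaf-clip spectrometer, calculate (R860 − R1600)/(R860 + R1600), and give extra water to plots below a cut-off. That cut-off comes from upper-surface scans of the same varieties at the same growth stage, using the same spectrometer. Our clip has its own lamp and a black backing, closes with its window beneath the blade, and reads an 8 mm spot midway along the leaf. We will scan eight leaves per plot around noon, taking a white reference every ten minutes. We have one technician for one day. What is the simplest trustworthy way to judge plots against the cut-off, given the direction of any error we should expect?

Am I measuring what the cut-off describes? Not quite. The instrument, varieties and growth stage match, but a window beneath the blade will ordinarily read the lower surface, whereas the cut-off came from the upper one.

Could that be harmless? Light at both wavelengths penetrates the leaf, and wheat has fairly similar tissue on its two sides, so any difference may be small. But the faces differ in ribbing and wax, and even a small offset could move a borderline plot across a fixed threshold. A white reference would not remove it.

Which way would the error go? In a typical broad leaf, I would expect the spongy underside to reflect relatively more at 1600 nm, lowering the index and prompting needless watering. Wheat lacks that strong layering, so I cannot trust the same sign here. I would neither apply a correction nor assume that the error is on the safe side.

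Does anything else demand a change? The clip's lamp and enclosure largely exclude changing sunlight, frequent references handle drift, and an 8 mm spot should fit a normal flag leaf. The workload is 60 × 8 = 480 scans, or four hours at 30 seconds each, which is feasible around noon.

Should I measure both faces and derive a conversion? That would spend the technician's time estimating an error I can avoid for nothing.

I would turn the clip over so that its window faces the upper surface, with the black backing behind, and compare each plot's mean with the existing cut-off. Because flag leaves can twist, I would identify that surface as the ribbed face continuous with the ligule side. I am confident this removes the surface mismatch, though unsure how large the error would otherwise have been.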